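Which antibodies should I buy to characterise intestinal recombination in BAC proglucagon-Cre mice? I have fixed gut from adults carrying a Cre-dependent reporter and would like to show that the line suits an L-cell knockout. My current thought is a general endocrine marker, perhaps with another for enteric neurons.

Buy GLP-1, vimentin and α-smooth muscle actin antibodies. Besides L cells, this Cre marks villus-core mesenchyme that lacks the hormone and becomes labelled only postnatally. Chromogranin A, HuC/D and even CD45 would leave it unexplained. Examine the lamina propria as carefully as the epithelium, recording each separately over many villi, and express specificity as reporter-positive GLP-1 cells per total reporter-positive cells in both. Otherwise you could credit L cells with a stromal phenotype. That risk rests on tumour suppressor evidence alone, so test whether the stroma expresses your gene.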